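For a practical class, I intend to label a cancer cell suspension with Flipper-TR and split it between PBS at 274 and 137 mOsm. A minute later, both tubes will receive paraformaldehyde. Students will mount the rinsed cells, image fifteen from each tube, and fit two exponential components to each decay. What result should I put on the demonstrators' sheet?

Your students will be looking for a reversible response after the specimen has been killed. It is easy to assume that nothing will remain, but the fate of one measurable feature can differ from that of the organism. Brief formalin treatment of pigmented rat eyes, for instance, removes surprisingly little of the drug inside, though the reason isn't known.

Here the feature is membrane packing, which the probe reports as lifetime. A sheet predicting that fixation makes the tubes identical would underrate its persistence, and demonstrators might dismiss a real difference as bad fitting.

Write that the 137 mOsm cells should show the longer lifetime. That difference can survive paraformaldehyde provided that cells are labelled alive and fixed while still swollen. Don't promise a size, since the fraction retained is unknown, and rehearse with your own line. Label at 1 µM for 40 minutes at 37 °C, then fix both tubes at 4% for 15 minutes, keeping each buffer's strength unchanged. Have students compare the component carrying most photons, normally the longer one. If the tubes don't separate in rehearsal, shorten the wait before fixation.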